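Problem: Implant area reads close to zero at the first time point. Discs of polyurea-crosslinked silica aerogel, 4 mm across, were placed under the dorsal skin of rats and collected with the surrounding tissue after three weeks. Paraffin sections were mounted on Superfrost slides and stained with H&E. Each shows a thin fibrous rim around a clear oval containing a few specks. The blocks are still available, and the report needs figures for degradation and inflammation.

Reporting these discs as resorbed would probably credit the rat with something that happened in a staining dish. This aerogel withstands paraffin processing and cutting, but readily comes off Superfrost slides early in staining. The resulting oval can also pass for a cyst, and inflammation may be underestimated because attached cells can leave with the implant.

Remedy: Recut the blocks at 5 µm onto glass coated with egg albumin, which can hold the aerogel through H&E and coverslipping. Switching to silane or poly-L-lysine invites the same loss. Take spare sections, since the hard disc may cut unevenly.

Evidence for albumin is limited, so first stain one recut alongside unimplanted aerogel, viewing both before dewaxing and after coverslipping. Material that disappears between those looks has detached. If it is missing at the first look although the retrieval notes describe a disc, suspect cutting or transfer.

Where a block is exhausted, score the surrounding tissue and mark the implant area and any disrupted interface as not assessable. An empty oval alone never counts as degradation.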